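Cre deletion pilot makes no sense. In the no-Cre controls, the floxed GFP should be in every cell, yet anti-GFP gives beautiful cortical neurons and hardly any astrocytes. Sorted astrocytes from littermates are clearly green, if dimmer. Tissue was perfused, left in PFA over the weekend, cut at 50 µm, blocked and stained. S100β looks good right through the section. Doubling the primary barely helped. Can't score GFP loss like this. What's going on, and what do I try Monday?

My best bet is that the weekend in PFA pushed an already dim astrocyte signal below detection. Fixation can mask GFP epitopes and raise background, and astrocytes spread their GFP through very fine processes, so bright neurons survive while they vanish. Good S100β argues against poor penetration, and the sorted cells show the reporter is expressed.

On Monday, try heat retrieval before blocking. Heat spare no-Cre sections in 0.1 M Tris, pH 8.0, with 50 mM glycine for 15 minutes at 80°C, then cool and rinse in phosphate buffer. The gain may depend on your fixation and antibody, so stain and image unheated neighbors identically. Use 0.3% Triton, primary at the original dilution for 48 hours at 4°C, and a far-red secondary to escape autofluorescence. Heat can quench native GFP and alter background, so include GFP-negative tissue in both sets. Count the fraction of S100β-positive cell bodies with GFP on the confocal, letting the neurons saturate. If heating raises it and the negative tissue stays blank, use retrieval for every group.

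If astrocytes are still faint, try 10 mM citrate, pH 6, for 30 minutes at 80°C. Failing that, expression may be limiting. Try tyramide amplification, or a chicken polyclonal anti-GFP if yours is a monoclonal. Also perfuse one more control and postfix for only two to four hours, checking whether it still needs heating before making that your protocol.

Only score deletion once nearly all control astrocytes read positive. If you can't get there, measure GFP loss by flow cytometry in fresh animals, since you know that detects it.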